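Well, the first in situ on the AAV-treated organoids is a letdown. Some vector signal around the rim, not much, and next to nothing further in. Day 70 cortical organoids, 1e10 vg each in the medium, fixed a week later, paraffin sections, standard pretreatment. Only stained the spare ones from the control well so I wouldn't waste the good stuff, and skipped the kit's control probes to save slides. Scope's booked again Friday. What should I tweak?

Before changing the protocol, stain a section from one of the good organoids beside the spares, with the kit's positive and negative probes. If the control well got empty vector, the spares could be underselling the experiment, since RNA without an open reading frame tends to give faint dots rather than filled cells. That may hold in organoids too, so check at high magnification and compare how deep the labeled cells extend rather than their brightness. If the well got no virus, that rim is background.

If the positive probe works throughout and the good organoid is also rim-only, you have limited penetration, which is the likeliest reason for the empty interior. AAV in the medium mostly reaches the outer cell layers, and staining tweaks won't change that. Analyze the outer zone for this batch, and next time slice or microinject the organoids and allow two to three weeks for expression.

If the positive probe is weak everywhere, suspect pretreatment or fixation. Assuming RNAscope, compare 15 and 30 minutes of protease in the same run so you have an answer by Friday. Weak signal with crisp nuclei suggests underdigestion, while ghostly nuclei mean too much. Fix future batches for 16 to 24 hours in fresh neutral buffered formalin.

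If it fails only in the center, look for pyknotic nuclei on DAPI, since necrotic cores are common by day 70, and use shallower sections.

To save slides, mount good and spare sections together. If your construct has a reporter or tag, immunostaining makes a useful fallback.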